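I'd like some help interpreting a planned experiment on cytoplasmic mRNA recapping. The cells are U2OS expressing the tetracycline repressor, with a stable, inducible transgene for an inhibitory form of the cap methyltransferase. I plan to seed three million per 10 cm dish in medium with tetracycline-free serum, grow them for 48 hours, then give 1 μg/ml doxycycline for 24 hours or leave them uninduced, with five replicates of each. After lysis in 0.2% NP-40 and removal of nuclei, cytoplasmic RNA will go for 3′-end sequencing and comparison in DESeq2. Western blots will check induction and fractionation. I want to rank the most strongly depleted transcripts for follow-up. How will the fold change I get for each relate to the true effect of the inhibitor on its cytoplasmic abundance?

Only your induced dishes receive doxycycline, so each fold change includes any effect of the drug itself. Doxycycline can slow mitochondrial translation and shift some metabolic and stress transcripts, but at 1 μg/ml for 24 hours those changes are generally small. To take over your ranking, it would have to deplete many transcripts severalfold, which is unlikely at this exposure.

For well-expressed transcripts, five replicates should therefore give a good estimate of the inhibitor's effect on cytoplasmic abundance at 24 hours, including its indirect effects. DESeq2 measures this relative to the typical transcript, so a log2 fold change of −1 means roughly a halving, provided most transcripts are unchanged.

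Expect the raw values at the top of the list to be somewhat exaggerated, because choosing the largest declines also selects for noise in that direction, especially at low counts. Filter out weakly expressed genes, rank on shrunken estimates from lfcShrink, and follow up those with large declines and small adjusted p-values.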